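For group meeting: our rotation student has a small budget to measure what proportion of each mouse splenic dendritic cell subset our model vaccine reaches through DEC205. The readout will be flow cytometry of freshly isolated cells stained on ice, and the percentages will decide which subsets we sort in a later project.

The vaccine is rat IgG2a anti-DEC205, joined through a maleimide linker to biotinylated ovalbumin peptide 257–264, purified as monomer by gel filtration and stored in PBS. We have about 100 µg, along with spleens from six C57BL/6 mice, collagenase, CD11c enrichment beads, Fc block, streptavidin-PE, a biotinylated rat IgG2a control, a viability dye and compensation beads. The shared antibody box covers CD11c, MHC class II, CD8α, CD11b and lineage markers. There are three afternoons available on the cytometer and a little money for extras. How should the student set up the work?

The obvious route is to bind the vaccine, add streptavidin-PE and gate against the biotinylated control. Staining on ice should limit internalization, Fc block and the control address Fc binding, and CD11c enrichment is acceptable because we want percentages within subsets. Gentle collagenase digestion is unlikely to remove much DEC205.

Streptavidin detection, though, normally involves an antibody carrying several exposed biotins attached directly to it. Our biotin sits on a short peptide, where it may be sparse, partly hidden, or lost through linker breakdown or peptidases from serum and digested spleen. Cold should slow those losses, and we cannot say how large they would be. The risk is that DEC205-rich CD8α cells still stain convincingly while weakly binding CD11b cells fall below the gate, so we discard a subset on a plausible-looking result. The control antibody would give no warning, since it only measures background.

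A dim signal could mislead us in the other direction too. What does the vaccine carry that the control lacks, and could that part bind cells by itself? It carries a fairly hydrophobic peptide that is also a ligand for H-2Kb, which these dendritic cells display. We cannot tell whether it binds while tethered, but neither ice nor Fc block would rule that out. The bare control could then look clean while CD8α-negative cells stained without using DEC205.

We will buy unlabelled anti-DEC205 of the same clone and free, unbiotinylated peptide. On the first afternoon, the student should use one spleen to titrate the vaccine alone and after an excess of each competitor, detecting with streptavidin-PE. Staining that survives receptor blockade but falls with free peptide would point to the cargo. The other five spleens will be run as receptor-blocked and unblocked pairs, crediting only blockable staining to DEC205. Because weak binding may fall below a gate, we will report median shifts beside the percentages before dropping any subset.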